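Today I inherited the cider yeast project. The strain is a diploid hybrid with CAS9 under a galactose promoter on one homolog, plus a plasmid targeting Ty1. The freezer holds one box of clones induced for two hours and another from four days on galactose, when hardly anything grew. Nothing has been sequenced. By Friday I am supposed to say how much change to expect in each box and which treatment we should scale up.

My first instinct is to scale by time, but that assumes the survivors kept cutting for four days. With one CAS9 copy, loss of heterozygosity or of a chromosome would end it, so I expect most of the second box to lack the gene.

Would they be untouched cells that lacked it from the start? Probably few would. Cutting Ty1 raises both kinds of loss by hundreds of times or more, so spontaneous rates tell me little. More likely, these cells picked up several changes, shed CAS9 and settled down.

I'll therefore predict about three alterations per clone in both boxes, leaving out aneuploidy, and recommend the pulse. The long treatment would need around a thousand times more cells for the same return.

I'll cure the guide plasmid, genotype CAS9 and sequence a sample from each box, negatives included. Whatever removed CAS9 gets its own column, since it was selected. Only the pulse can give me a rate. My forecast has slim support across strains, so the pilot comes before scaling up.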